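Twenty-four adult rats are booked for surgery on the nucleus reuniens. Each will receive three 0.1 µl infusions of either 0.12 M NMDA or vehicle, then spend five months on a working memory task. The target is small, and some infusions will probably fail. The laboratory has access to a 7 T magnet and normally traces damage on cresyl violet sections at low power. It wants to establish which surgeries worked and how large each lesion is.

An NMDA infusion leaves two records, a brief swelling and a permanent loss of neurons. Water accumulates first and extends well beyond the cells that will die. Glia later occupy the area where neurons were lost.

Call the final lesion L and the swollen but surviving tissue S. A T2 scan shows approximately B = L + S. At 7 T, B is distinct and largest at one hour, and close to zero with vehicle, so it reveals whether the infusion worked. B averages about 5L, but S varies so widely that B/5 cannot give an individual's lesion.

Now call the damage disguised by stained glia G. Low-power cresyl violet tracing gives C = L − G. Expect C to be about half of L, and smaller after five months, probably because the conspicuous scar recedes. NeuN leaves glia unstained and so removes G.

Use B for selection and NeuN for size:

1. One hour after infusion, run T2-weighted turbo-RARE (TR 2000 ms, effective TE 48 ms, 0.08 mm pixels, 0.3 mm slices).
2. Confirm tip placement and calculate B as total bright area × slice spacing.
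3. Compare pilot NMDA and vehicle scans with histology to choose a threshold. Remove probable failures before the memory task.
4. At the endpoint, block floating 40 µm sections and incubate in mouse anti-NeuN at 1:2000 for 18 hours at room temperature. Continue with biotinylated secondary at 1:500 for one hour, avidin-biotin peroxidase and diaminobenzidine.
5. Outline the neuron-free area, gliosis included, on every fourth section from a random start. Then L = total area × 0.16 mm.
6. Add sections if the Gundersen-Jensen coefficient of error is above 7%, and compare spared volume with shams wherever tissue has collapsed.

Not every laboratory finds this pattern, so confirm that your threshold predicts histology in fresh animals before trusting it.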